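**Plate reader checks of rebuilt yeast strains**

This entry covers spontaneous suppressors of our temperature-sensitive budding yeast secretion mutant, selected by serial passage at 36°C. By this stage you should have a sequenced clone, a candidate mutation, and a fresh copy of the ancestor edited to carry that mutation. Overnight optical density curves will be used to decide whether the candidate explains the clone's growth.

1. Grow the ancestor in 0.5°C steps below 36°C, checking actual well temperatures. Find where growth first returns, because small improvements show there.
2. Run ancestor, evolved clone and rebuilt strain together at every step from there to 36°C. The clone may owe its growth partly to other mutations, so a real suppressor alone can give a flat curve at 36°C yet grow half a degree lower.
3. Compare strains within each temperature, since cooling helps them all, and report every run. Outgrowing the ancestor only in cooler runs indicates partial suppression.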